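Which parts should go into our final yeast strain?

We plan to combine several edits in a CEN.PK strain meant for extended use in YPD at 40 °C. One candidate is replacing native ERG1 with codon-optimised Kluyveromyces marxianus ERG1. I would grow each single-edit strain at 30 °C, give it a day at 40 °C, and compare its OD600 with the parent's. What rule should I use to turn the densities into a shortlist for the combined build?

Change the measurement before choosing a rule, because a one-day screen will probably eliminate your ERG1 candidate. In your background, medium and temperature, that replacement has no detectable effect on 24-hour OD600 in either of the first two daily passages. It is ahead in the third and remains so through the seventh. No threshold applied to day-one densities can recover that information.

Screen by serial passage instead.

1. For the parent and each candidate, grow five precultures from separate colonies in YPD at 30 °C.

2. Inoculate each into 20 mL of YPD at OD600 0.1. Incubate at 40 ± 0.5 °C and 200 rpm.

3. Record OD600 at 24 hours.

4. Use that hot culture to start a fresh flask at 0.1. The volume to carry over is 0.1 × 20 mL divided by the measured OD600. If you read 2.5, for example, add 0.8 mL to 19.2 mL of YPD. Keep the replicate lines separate.

5. Repeat daily for about seven passages. Carry the parent along too, since a parent newly taken from 30 °C would differ in history as well as genotype.

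6. Compare each candidate with the parent at each passage by a two-sided Welch's t-test, and graph the densities to see where they become steady.

Above all, don't thin out the candidates after a day or two because they resemble the parent. Don't cut them at day three either. That timing holds for the ERG1 swap, while the existence and length of any delay for your other edits are unproven. Their day-by-day graphs are your check.

With several candidates and seven days of tests, an isolated small p-value can turn up by chance. Shortlist the edits that stay ahead of the parent across the late, stable passages, and take those into the combined build.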